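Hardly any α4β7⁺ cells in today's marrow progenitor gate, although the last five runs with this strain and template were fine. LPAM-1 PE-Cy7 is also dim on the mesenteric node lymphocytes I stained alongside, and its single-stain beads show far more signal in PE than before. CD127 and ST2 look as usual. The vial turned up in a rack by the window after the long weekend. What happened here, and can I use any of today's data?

Your LPAM-1 PE-Cy7 has almost certainly degraded in the light and warmth by the window. When the Cy7 acceptor is damaged, less energy transfers from PE, so the PE-Cy7 signal falls and emission appears in the PE channel. That explains the beads, the dim node lymphocytes and the missing marrow population together, and gives you no reason to suspect the mice.

Some of today's data are usable. Recalculate compensation with today's beads, provided they were stained from that same vial and handled like the samples, because an older matrix will undercorrect the spill into PE. You can then keep measurements that don't depend on α4β7, such as total Lin⁻ CD127⁺ cells and ST2⁺ ILC2s, after checking their plots against your previous five runs. Be careful with anything read in PE, where α4β7⁺ cells may look falsely positive and extra spread can hide dim staining. If your lineage cocktail is in PE, that affects every downstream gate.

I'd exclude all α4β7 frequencies, intensities and daughter populations, and record the run as a reagent failure for those measurements. If PE happened to be empty, you may see the α4β7⁺ cells there, but use that only as a qualitative check.

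Replace the vial, titrate the new one on mesenteric node cells, and make a fresh single-stain control, since tandem spillover varies between lots. Staining node cells with old and new vials side by side will confirm the diagnosis within an hour. If you have unstained marrow left, keep it at 4°C in medium with serum and restain by tomorrow with a borrowed vial and a viability dye, noting the delay. Restaining today's tubes is unlikely to work because the damaged antibody still occupies the epitope.

Store the replacement in the dark at 4°C and never freeze it. Check what else was in that rack too, especially APC-Cy7 and other tandems, before someone uses them.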